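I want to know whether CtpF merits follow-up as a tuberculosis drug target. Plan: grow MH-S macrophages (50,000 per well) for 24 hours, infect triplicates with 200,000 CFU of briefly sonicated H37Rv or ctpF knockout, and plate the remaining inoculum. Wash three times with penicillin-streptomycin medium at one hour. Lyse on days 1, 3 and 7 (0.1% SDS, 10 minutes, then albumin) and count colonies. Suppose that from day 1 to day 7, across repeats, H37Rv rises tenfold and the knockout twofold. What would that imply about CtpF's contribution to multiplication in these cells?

The two strains could start at different loads, since clumping, uptake and washing needn't treat them identically, and plating the inoculum only tells you what went in. But you're comparing each strain with its own day 1 count, taken after those steps. A knockout that entered half as well would have half the counts throughout and the same fold rise. Loads would have to differ enough to change macrophage survival or behaviour, which is unlikely with matched inocula at four bacteria per seeded cell, and your day 1 plates will show it.

Losing a membrane transporter might also make the knockout more sensitive to SDS or streptomycin. However, a constant fractional loss during lysis cancels in the same ratio. To create this result, the knockout's relative recovery would have to worsen fivefold between days 1 and 7, which is a lot to ask of an identical short lysis followed by albumin. Likewise, brief antibiotic washes at one hour should mainly affect the starting count. Streptomycin left in for the week could reach intracellular bacteria, so keep it to the washes as you describe.

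I would read the result as showing that CtpF contributes substantially to net multiplication in MH-S cells, although some growth continues without it. Tenfold is about 3.3 net doublings in six days, against one for the knockout, giving a fivefold deficit in expansion. Colony counts can't separate slower division from greater killing, though day 3 will help show when the gap opens. That merits follow-up as a possible target. The next steps are to complement the knockout, to tie the defect to ctpF, and to compare growth in broth, to see whether the requirement is particular to life inside macrophages.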